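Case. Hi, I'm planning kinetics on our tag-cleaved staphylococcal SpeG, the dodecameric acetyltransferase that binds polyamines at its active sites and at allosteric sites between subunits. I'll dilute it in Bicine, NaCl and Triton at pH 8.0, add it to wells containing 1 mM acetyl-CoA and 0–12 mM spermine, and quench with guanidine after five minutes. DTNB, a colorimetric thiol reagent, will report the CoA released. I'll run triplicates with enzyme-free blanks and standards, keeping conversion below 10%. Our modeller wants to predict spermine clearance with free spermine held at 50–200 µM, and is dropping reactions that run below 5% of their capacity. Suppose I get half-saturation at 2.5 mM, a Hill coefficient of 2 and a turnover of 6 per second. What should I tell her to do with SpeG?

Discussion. Taking your numbers at face value, the Hill equation gives 0.04% of capacity at 50 µM and about 0.6% at 200 µM, so she would drop it. But that treats your curve as a steady-state rate law, which requires the enzyme to settle into its working state quickly compared with the assay. Let's see whether we know that.

Substrate depletion is covered by your low conversion, and your blanks cover nonenzymatic CoA release. DTNB comes after the quench, so it can't disturb turnover. Acetyl-CoA could bind some spermine, but 1 mM in a salt-containing buffer seems unlikely to explain an eightfold gap to her cutoff.

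The enzyme's history bothers me more. You dilute it without spermine, and it first meets its allosteric ligand when the clock starts. Those sites lie between subunits, and SpeG proteins are known to change conformation, and in some cases assembly, with polyamines. If activation takes minutes and speeds up with spermine, your high-concentration wells work for nearly the whole incubation while the low ones spend much of it in a lag. One endpoint would turn that into a reproducible sigmoid with an inflated midpoint. Her model describes enzyme that sits in spermine indefinitely.

Would it change her decision? If the settled enzyme were hyperbolic, even with the same midpoint, it would run at about 7% at 200 µM. Your data would barely constrain that region, since with at most 100 µM CoA in the top wells, the fit predicts under 1 µM there. Slow activation is only a possibility, and the cooperativity may well be real, but this assay can't distinguish them.

So I'd tell her to keep SpeG provisionally. Preincubate it for about half an hour at 50 µM, 200 µM and saturating spermine, start with acetyl-CoA, and take quenched time courses beside your usual enzyme-started reactions, using enough enzyme to read the low rates. She can drop it if both converge on settled rates below 5% of capacity.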